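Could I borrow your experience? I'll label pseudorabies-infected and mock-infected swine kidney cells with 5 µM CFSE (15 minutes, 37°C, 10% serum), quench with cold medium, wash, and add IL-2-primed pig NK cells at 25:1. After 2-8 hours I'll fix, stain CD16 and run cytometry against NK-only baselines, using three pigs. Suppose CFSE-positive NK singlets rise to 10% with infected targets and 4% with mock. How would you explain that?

The cytometer detects fluorescein associated with a CD16-positive event, whatever its origin. Free dye from lysed targets is therefore worth considering. However, intracellular esterases remove the acetates that let the dye cross membranes, and its reactive ester is consumed by amines or hydrolysis. After serum quenching and washing, what escapes is mainly labelled protein and charged, poorly permeant dye, greatly diluted in the medium. Without uptake of target material, any residual transfer should give a faint shift of the whole NK population, and is unlikely to create a distinct 10% subset.

Intact targets stuck to NK cells could also contribute. Singlet gating removes most such pairs, however, and at 25:1, one-to-one conjugates could involve only about 4% of NK cells, less than the six-point difference. They would also show target-like brightness and scatter.

The likeliest explanation is that NK cells acquire labelled target material, and acquire more from infected cells, plausibly because greater NK killing and virus-induced damage provide more fragments. The 4% with mock targets reflects background killing and uptake. This fits internalisation of debris, although showing that the material is inside rather than surface-bound would take confocal imaging or imaging cytometry.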